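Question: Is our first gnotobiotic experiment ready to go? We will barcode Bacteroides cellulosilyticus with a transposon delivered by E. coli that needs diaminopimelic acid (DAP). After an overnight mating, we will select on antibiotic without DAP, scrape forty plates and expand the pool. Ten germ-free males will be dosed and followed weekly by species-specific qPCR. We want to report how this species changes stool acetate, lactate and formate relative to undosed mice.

Best answer: Ask which of your controls could detect something that travels inside the dose. Undosed animals never receive it, and a targeted assay reports only its target. An organism left over from manufacture can therefore pass both checks while multiplying freely in a nearly empty gut.

Your candidate is the donor. It carries the resistance gene, so the antibiotic usually leaves it unharmed, and scraping picks up any cells that endure the lack of DAP. Nobody can give you a reliable rate or a proven mechanism, but it can turn up in mice given such pools. E. coli makes or uses all three of your acids, so you could publish a two-species effect under one name.

Add two checks for the donor first. Spread a counted amount of the expanded pool on aerobic plates with and without DAP. If donor grows, introduce an independent counterselection and recheck both purity and barcode diversity. Then test stool even if those plates stay empty, preferably by shotgun profiling and at minimum by E. coli qPCR, beside germ-free samples, extraction blanks and a donor-spiked sample. Early signals may be dead cells from the gavage, so verify them with culture and donor markers. If they hold up, report a mixed exposure with both loads.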